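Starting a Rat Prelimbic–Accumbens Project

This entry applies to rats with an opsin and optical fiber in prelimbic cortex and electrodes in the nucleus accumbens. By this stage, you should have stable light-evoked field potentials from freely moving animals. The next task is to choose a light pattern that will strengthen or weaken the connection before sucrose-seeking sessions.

1. Shortlist several patterns your opsin can follow, because slice protocols work in some awake preparations and fail in others.
2. Include sustained 60 Hz if feasible. Minutes of it strongly depress mouse orbitofrontal–dorsomedial striatal responses, which theta-burst and 5 Hz barely alter. Evidence is sparse and labs differ, so check in rats.
3. Record 30 minutes before and after induction, alongside rats receiving only test pulses, to capture drift.
4. Calculate 100 × amplitude / mean baseline amplitude per rat. Adopt a pattern only if its change clearly differs from the controls'.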